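A carbohydrate chemist would naturally assume that a growing chain must move away from its starting peak on an anion-exchange column. But when an enzyme alternates neutral sugars with charged units, their effects on retention can cancel in short chains. Product then hides under starting material, until a dense gel separates them.

The general difficulty is that one measured position can belong to several molecules, and we tend to see only the one we expected there.

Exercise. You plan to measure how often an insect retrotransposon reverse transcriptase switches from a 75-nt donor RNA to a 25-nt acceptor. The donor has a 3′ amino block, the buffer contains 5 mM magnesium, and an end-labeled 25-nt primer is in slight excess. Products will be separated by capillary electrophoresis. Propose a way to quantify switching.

Solution. Migration time corresponds to column retention, and the 100-nt peak to the peak with an assumed occupant. Here, however, hidden occupants would make the enzyme look better at the intended reaction. They could also have identical lengths, so another size separation would not settle matters.

A group II intron enzyme can jump to the end or interior of a second donor despite a block, and free primer appears to start directly at template ends. Products of the expected length can therefore lack acceptor. For the insect enzyme this is a suspicion to test, particularly as primer plus donor totals 100 nt.

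Run no-acceptor and primer-plus-acceptor controls. Recover the longer products from a preparative gel, amplify them without requiring acceptor sequence, and read about 100 independent molecules per size region. If both controls and reads show negligible side products, use peak areas. Otherwise, credit only each region's share of completed donor copies that continue into acceptor.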